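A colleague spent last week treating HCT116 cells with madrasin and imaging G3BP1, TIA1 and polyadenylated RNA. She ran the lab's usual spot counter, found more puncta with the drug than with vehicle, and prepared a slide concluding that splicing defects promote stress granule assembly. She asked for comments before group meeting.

Most people would start with that same count, but it can point the wrong way. Splicing inhibition impairs canonical assembly, which only shows under stress. She should split each treatment, give half the wells 0.25 mM arsenite for the closing 30 minutes, and compare the fractions of granule-positive cells.

Her counter also cannot establish identity. Using arsenite granules for reference, she should probe eIF3b, eIF4B and RPS6 and test sensitivity to cycloheximide and ISRIB. Expect madrasin puncta to lack all three proteins and survive both drugs. Her slide should say "stress-like granules".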